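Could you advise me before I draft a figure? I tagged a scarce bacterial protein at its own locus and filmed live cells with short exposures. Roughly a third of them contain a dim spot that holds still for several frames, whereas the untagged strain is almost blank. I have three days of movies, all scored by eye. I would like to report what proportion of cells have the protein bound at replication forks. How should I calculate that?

Build a strain that makes the fluorophore alone from your gene's transcription and translation signals, and use its score as your baseline. Free fluorophore does not always blur away. It can produce still spots in about 30% of cells while an untagged strain gives under 1%, which could account for your entire signal. Experience varies between laboratories, so only your own measurement will tell.

Check that the new strain has comparable brightness and growth, then score both strains identically on several days, keeping fleeting spots separate. With stable-spot fractions f for the fusion and b for the control, report (f − b)/(1 − b), assuming that real and background spots arise independently. Distrust gaps of only a few points.

Next, hold washed stationary-phase cells in salts and verify that growth has stopped. An excess that survives could be slow diffusion or nonspecific DNA binding.

Finally, find your sensitivity using tagged replisome subunits of known copy number. If your fusion shows no excess, write that binding was undetected at that limit. Your raw third is not a minimum estimate.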